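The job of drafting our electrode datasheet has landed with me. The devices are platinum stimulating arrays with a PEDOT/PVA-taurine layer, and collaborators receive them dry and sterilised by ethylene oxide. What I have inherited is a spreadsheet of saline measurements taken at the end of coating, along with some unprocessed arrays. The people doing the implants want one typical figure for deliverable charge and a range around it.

What state will their arrays be in? They will have been dried and sterilised, and nothing in my spreadsheet has. That processing is likely to reduce the charge injection limit, so quoting these numbers risks promising too much. Checking storage capacity alone could fool me, as it may not shift at first.

I need pulse measurements on the same arrays before and after. I will start with a day's soak in buffered saline, then step up charge-balanced biphasic pulses of fixed width until the end-of-cathodic-phase voltage, with access voltage removed, hits −0.6 V against Ag/AgCl. The charge in that phase over geometric area is my limit. Then I dry, sterilise, aerate, rehydrate fully and measure it the same way.

That second set, averaged per array, supplies the datasheet figure and range. Support for the drop is modest and its size is unsettled, so I will calculate each array's ratio myself. Some dried but unsterilised controls will help me separate the causes. I will label the figure as a saline value and ask users to recheck polarisation in tissue.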